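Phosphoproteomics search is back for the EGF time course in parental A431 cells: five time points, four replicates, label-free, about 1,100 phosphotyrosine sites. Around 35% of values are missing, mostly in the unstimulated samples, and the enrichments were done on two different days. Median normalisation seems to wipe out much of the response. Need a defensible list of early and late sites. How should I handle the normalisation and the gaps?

Drop median normalisation across the phosphotyrosine sites, and treat the baseline gaps as mostly below detection. EGF raises much of this population, so equalising medians subtracts real signal.

First, check how time points fall across enrichment days. If both days contain every time point, include day in the model. If day and time are completely confounded, no correction can separate them, so compare within days or re-enrich a bridging set.

- Normalise log2 intensities to spiked phosphotyrosine standards if you added them. Otherwise, use consistently detected unphosphorylated background peptides, checking that they show no time trend. Failing that, align medians only among replicates of each time point, which assumes equal input. GSK3 pY279/pY216 should stay roughly flat while EGFR and SHC1 sites rise.
- Keep sites with localisation probability of at least 0.75 and values in three of four replicates at any one time point. An overall completeness filter would discard your best responders.
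- For sites with at least two baseline values, run limma without imputation, with time as a factor plus day. Compare each time with zero, requiring 5% FDR and a twofold change. Partly missing baselines will tend to understate induction.
- List sites seen in at most one baseline replicate but at least three stimulated replicates separately as "detected on stimulation", without fold changes. Inspect the chromatograms for any you plan to highlight. If you need statistics for these too, proDA models intensity-dependent dropout directly.

Define timing before looking at site names. For example, call a site early if it reaches half its maximum change by five minutes and late if it does so afterwards, adjusting to your sampling. Weak sites can look late simply because they cross the detection limit later, so flag those as uncertain.

As a sensitivity check, repeat with a second normalisation and several rounds of low-value imputation, avoiding nearest-neighbour methods, which inflate missing baselines. Sites that keep their class form your main list.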